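Regression on past trials is meant to reveal how a mouse responds to its mistakes. I read today that it can say mice repeat errors when attentive mice actually tend to switch. Spells of inattention, spent choosing one side, supply so many errors that they overturn the combined estimate.

I also read about Canada's FRAX calculator, which predicts fractures. It asks only whether someone has broken a bone before, so people with several old breaks get too low a forecast. Both methods give one answer for a mixed group, and the part that behaves differently gets lost.

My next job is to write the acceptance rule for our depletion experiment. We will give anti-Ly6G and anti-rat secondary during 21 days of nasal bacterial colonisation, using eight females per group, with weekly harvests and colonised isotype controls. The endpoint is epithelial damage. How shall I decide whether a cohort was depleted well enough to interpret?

My mixed group is the nasal neutrophils, with Siglec-F+ and Siglec-F− cells in place of the attention states or fracture histories. A single cutoff could reject a cohort that had almost entirely lost one population. I can't borrow a correction factor, as FRAX users can, but I needn't infer hidden states either, because I can stain for mine.

This regimen can hold Siglec-F+ cells down for weeks while reducing the others erratically. The reason is unknown and labs disagree, so I must check. I'll gate on intracellular Ly6G, split by Siglec-F, and report absolute counts on days 7, 14 and 21. My threshold will apply to each subset separately, against same-day controls, and I'll interpret damage according to which fell and for how long.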